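Beside a stained pollen grain there sometimes sits a tiny coloured balloon, probably cytoplasm that has been squeezed out. Counting software takes it for another viable grain, so genotypes prone to these blobs appear more viable than they are. In general, a rule based on looks admits anything that looks right.

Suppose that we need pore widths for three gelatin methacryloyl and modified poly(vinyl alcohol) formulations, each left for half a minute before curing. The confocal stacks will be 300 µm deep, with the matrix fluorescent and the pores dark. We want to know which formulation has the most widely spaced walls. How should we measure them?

Brightness would define a wall here, much as stain defines a viable grain. The counterpart of the blob is a matrix droplet trapped during coarsening. A distance transform measures to its surface, so a central 10 µm droplet makes a spherical 100 µm pore read 45 µm. A formulation with such droplets could drop from first place to last, with flawless segmentation.

Pollen blobs are removed by size, whereas droplets are recognised by their isolation. Label the matrix components in 3D, and convert those wholly surrounded by pore into pore space, working on a copy of the mask. Compute diameters alike for all three formulations, and validate them by hand. Where droplets cannot be separated from walls, measure manually across them and mark those values as manual.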